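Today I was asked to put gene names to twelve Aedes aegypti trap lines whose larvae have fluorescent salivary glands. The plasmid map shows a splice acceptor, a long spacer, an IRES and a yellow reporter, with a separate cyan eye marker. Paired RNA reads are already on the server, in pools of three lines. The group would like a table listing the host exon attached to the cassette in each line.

What can I actually assume about these messages? Yellow glands tell me that the reporter is translated. They do not tell me which acceptor was used. A cryptic site near the start codon could discard both spacer and IRES, and fishing with the spacer would then miss the transcripts I want.

My bait will therefore be the reporter's opening bases and their reverse complement, long enough to have no genomic hit. Yellow and cyan coding sequences can be nearly identical, so I need to align them, require mates matching the reporter, and use distinguishing bases and the marker's own leader to exclude eye-marker reads.

From each hit I will trace backward through the cassette until the match breaks. Only the sequence beyond that point goes to the aligner. I expect a host donor there and an AG immediately before the retained cassette segment in the plasmid. A distant hit could be an unannotated untranslated exon.

Flanking PCR will assign insertions to lines and check orientation. Since this behavior is documented too narrowly to predict for our construct, my table gets an extra column for the observed acceptor.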